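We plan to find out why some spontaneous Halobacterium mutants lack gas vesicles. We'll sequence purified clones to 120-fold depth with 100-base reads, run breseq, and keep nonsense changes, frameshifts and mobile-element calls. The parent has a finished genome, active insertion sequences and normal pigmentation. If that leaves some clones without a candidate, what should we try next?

Thin coverage is the usual suspect, but at 120-fold more sequencing is unlikely to help. I'd look instead at your reliance on software to label events that no single read can cross. When a long stretch of DNA is copied to a new place, reads from its interior still match the original, so the new site can seem barely altered.

That probably explains why breseq sometimes reports an insertion sequence only by the few target bases duplicated on its arrival. An entry such as "(9 bp)1→2" looks like three extra amino acids, so your filter would discard a gene that has actually been split apart.

Go back to the unfiltered tables, and treat one-to-two duplications of about 8–11 bp as probable kilobase-scale insertions, including the in-frame ones. Check whether clipped reads on either side enter opposite ends of an element. Then amplify each candidate beside the parent, with unique flanking primers and enough extension for several kilobases. An insertion typically adds 0.5–2 kb, whereas a tandem duplication hardly moves the band. Sanger-sequence both ends of any enlarged product to identify the element.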